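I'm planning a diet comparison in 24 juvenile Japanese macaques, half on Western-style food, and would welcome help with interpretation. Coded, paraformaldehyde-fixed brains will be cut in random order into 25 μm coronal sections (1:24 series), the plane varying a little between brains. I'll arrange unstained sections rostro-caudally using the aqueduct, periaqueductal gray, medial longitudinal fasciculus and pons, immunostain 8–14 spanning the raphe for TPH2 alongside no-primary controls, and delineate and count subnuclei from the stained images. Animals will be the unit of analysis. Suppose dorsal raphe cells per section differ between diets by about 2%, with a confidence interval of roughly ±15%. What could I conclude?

The count responds to cell bodies containing enough TPH2 to detect. Nonspecific staining could dilute a difference, but it would have to supply many convincing neuronal profiles. That is unlikely given the distinctive raphe pattern and clean no-primary controls.

Misplaced sections could also matter, because cell numbers vary along the raphe. However, the gross landmarks only order the series, while subnuclei are defined from the stain itself. At 600 μm spacing, 8–14 sections span roughly 4–8 mm, so small offsets largely average out. Even a 10° tilt changes a column's cross-sectional area by only about 1.5%. To conceal a substantial effect, sampling errors would have to oppose it consistently in one diet group, which coding and random cutting order make unlikely. The remaining scatter is already included in the interval.

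With no diet effect, a small difference like this is just what would be expected. The supported conclusion is that diet made no detectable difference to TPH2-positive dorsal raphe cells per section, with the data compatible with roughly 13% fewer to 17% more, taking the 2% as an increase. Larger changes are disfavoured, while smaller ones, changes confined to one subnucleus and altered serotonin production remain possible.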